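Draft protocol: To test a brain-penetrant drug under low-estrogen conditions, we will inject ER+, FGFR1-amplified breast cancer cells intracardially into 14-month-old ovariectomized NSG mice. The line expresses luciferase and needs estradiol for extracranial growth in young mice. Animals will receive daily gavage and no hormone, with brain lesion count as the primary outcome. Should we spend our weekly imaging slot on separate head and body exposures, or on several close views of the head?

Comments: Imaging only the head relies on a restriction seen in one host holding in a different one. Yet where cells can grow without a supplement depends partly on the animal around them, and a narrow measurement can't reveal that the restriction has lifted.

Here, withholding estradiol is expected to keep the body nearly clear, as it does in youth. If it doesn't, you will underestimate total burden, and may blame the drug for illness caused by tumors. Animals removed early could also have few brain lesions simply because they had less time.

Mice older than a year can sustain such metastases in the body as well as the brain with no added estradiol, even after ovariectomy. Why they do is unknown. Choose the separate exposures, and proceed as follows.

1. Pilot the line and the drug's tolerability at the intended age, anticipating extracranial growth in most or all untreated mice.
2. Track each region against a tumor-free mouse's background, allowing several months for brain disease.
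3. Set humane endpoints for systemic burden, and record when and why each animal leaves the study.
4. Count parenchymal lesions blind in spaced brain sections, and examine the other organs ex vivo to locate the body signal.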